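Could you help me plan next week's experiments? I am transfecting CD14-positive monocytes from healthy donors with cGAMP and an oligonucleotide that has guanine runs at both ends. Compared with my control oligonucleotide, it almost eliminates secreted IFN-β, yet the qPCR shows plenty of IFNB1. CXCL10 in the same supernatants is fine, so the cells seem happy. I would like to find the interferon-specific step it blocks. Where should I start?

Start with translation and viability. Your cells could be making very little protein, since CXCL10 can keep being translated during a general shutdown. The direct evidence comes from THP-1 cells, so check your donors. At eight hours, add 100 µg/ml cycloheximide, run cytosolic lysates on 10–50% sucrose gradients, and look for polysome loss at 254 nm against your control. Spike four fractions equally with foreign RNA before extraction and RT-qPCR. Express each transcript's 2^(Ct_spike − Ct_target) as a share of its total. If IFNB1 shifts lighter and CXCL10 heavier, CXCL10 is escaping.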